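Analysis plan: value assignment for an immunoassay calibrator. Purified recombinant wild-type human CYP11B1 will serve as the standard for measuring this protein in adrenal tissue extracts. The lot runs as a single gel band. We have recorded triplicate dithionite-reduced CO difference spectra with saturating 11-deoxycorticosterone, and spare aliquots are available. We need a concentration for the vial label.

A label based on these spectra would read low, because dithionite reduces only part of substrate-saturated CYP11B1 and the remainder cannot bind CO. We will repeat the measurement with 5 mM Cymal-5 replacing the steroid. Once absolute spectra show conversion to 448 nm, without residual 392 nm or 420 nm peaks, we will calculate µM as (ΔA450 − ΔA490) × dilution / 0.091 for a 1 cm path. An unreduced, steroid-saturated aliquot will supply a second estimate, A393 × dilution / 0.096. If conversion remains incomplete, we will report that estimate, provided the spin shift is clean.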